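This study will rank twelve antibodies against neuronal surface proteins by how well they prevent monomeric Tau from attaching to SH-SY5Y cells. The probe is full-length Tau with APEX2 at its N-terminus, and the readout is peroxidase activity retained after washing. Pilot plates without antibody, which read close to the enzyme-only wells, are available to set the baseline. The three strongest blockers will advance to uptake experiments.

A ranking calculated from this baseline would mostly order noise. N-terminal APEX2 can eliminate Tau's cell binding despite intact heparin-binding repeats, probably by covering an N-terminal binding region. We will therefore make the C-terminal fusion and titrate both fusions and free APEX2 at matched molarities around 200 nM. After correcting for specific activity, we will subtract the free enzyme signal at each dose. This check is necessary because evidence for the orientation effect is narrow. Antibodies will be ranked only with a probe whose net binding rises with dose.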